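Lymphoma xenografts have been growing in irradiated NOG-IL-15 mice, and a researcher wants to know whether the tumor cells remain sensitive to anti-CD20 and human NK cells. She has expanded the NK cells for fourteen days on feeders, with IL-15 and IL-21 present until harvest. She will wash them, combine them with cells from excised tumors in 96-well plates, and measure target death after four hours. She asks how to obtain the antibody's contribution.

Supplying cytokines until harvest is customary, and its drawback is that cells stay highly activated. Injected into irradiated IL-15 transgenic mice, they can cause rapid weight loss, hence the two to four cytokine-free days before transfer. Here they only enter wells, so she can harvest as planned.

If a fraction S of targets dies spontaneously, 1 − S remains available for killing. Observed death is therefore D = S + K(1 − S), giving specific killing K = (D − S)/(1 − S). The antibody's contribution is K with antibody minus K without, at matched effector ratios, with antibody-only wells checking for direct killing.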